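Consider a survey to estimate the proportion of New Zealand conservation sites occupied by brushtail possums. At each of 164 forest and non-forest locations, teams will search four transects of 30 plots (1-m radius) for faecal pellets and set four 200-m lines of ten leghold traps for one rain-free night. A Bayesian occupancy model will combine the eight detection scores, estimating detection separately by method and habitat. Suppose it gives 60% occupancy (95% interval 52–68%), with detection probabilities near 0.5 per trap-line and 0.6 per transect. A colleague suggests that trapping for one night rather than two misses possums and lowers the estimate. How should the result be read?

For 60% to be a serious underestimate, many occupied sites would have to yield eight blank scores without the model allowing for them. One night of trapping does catch fewer possums than two, but that is already reflected in the estimated detection probability. At the stated rates, four trap-lines all miss with probability about 0.06, and four transects with probability about 0.026. Assuming independence, both methods fail at only about 0.2% of occupied sites. A second night could recover very little.

The less visible weakness is variation in abundance. Sparse populations could escape both methods, while dense ones dominate the detection estimates. Separating habitats absorbs some of this. As a rough illustration, if a fifth of occupied sites had detection of only 0.15 per line or transect, about 27% of those would be missed, and true occupancy would be near 63%. Exceeding 68% would require about one occupied site in eight to go unnoticed. Nothing given suggests so large a hidden group, particularly as pellets accumulate over many nights and do not depend on possums entering traps.

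The result should be read as it stands: about 60% of the sites represented by the survey are occupied, with a 95% credible interval of 52–68%. Trapping for one night lowers detection per line but should not materially lower the occupancy estimate. The uncertainty comes mainly from sampling 164 locations, so adding locations would improve it more than adding a second night.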